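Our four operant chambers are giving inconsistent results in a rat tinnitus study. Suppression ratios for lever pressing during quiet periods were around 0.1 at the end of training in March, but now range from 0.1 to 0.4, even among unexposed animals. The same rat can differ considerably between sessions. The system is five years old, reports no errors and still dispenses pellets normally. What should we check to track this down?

Check shock delivery at the grids first. Weak or intermittently failing shock would let suppression partly extinguish, even in unexposed rats, and many systems only log that the command was sent. Normal pellet delivery tells you nothing about that circuit.

Before dismantling anything, plot the ratios by chamber, date and operator, with sound and quiet press counts shown separately. Trouble that follows a chamber points to hardware, though a rat that rotates through boxes can carry extinction with it. A rise everywhere suggests a shared shocker, a protocol change or room noise.

With the chambers empty, measure current using the manufacturer's tester or a suitable dummy load and oscilloscope. Test across all bars while running the real program, and gently flex the cables. Look for corroded contacts, urine deposits and damp debris bridging bars. Clean and dry the grids, replace suspect leads, and restore the original current rather than turning it up to compensate.

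If the shock is sound, check how often rats actually receive it. Reinforcement may have been reduced or dropped after training, and where shock depends on exceeding a suppression criterion, the threshold may be too lenient. Compare the current program with the March version. If shock was dropped to protect the tinnitus signal, restore a mild, intermittent, capped schedule for all groups and keep it throughout testing, since even controls drift without it. Tinnitus-like licking can survive such a schedule, but this is less certain for lever pressing, so check that salicylate still raises quiet pressing relative to saline.

Next, record the quiet periods with a microphone that covers ultrasound, since amplifier hiss, a worn fan or a neighbouring chamber can make silence sound like a stimulus. Confirm the background sound level too.

Finally, review body weights and feeding times, and test the levers for sticking or double counts. Hungry rats press through the warning, while sated rats press so little that the ratio becomes noisy. Standardise feeding and set a minimum response count for a valid session.

Once it is fixed, give all groups the same refresher training until controls hold near 0.1 for three sessions. Flag the affected data, and remember that retraining exposed rats can mask tinnitus, so you may need a fresh cohort to confirm. A weekly grid measurement should catch any recurrence.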